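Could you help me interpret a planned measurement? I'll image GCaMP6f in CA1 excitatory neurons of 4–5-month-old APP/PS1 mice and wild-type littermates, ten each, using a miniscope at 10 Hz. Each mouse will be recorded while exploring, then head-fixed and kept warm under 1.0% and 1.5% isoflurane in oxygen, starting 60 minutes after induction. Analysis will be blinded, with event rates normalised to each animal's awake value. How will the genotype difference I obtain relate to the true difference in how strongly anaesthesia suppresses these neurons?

My first thought is that the genotypes might receive different effective doses through differences in breathing or uptake. But brain isoflurane approaches equilibrium over roughly 5–15 minutes, against a 60-minute wait. Any remaining mismatch is probably a few percent, small beside the 50% step between doses. Oxygen and warming further limit physiological differences, and greater neuronal sensitivity at the same concentration is part of what I'd want to measure.

Next I wonder whether the signal runs out. GCaMP6f transients last a few hundred milliseconds, against 100-millisecond frames, so sampling is adequate. Isolated spikes are often missed, though, and activity could approach a floor. As a rough illustration, two awake events per minute suppressed by 90% would still give 200 events from 100 cells in ten minutes. That is measurable, although near-complete silencing at 1.5% would squeeze the genotypes together.

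I therefore expect your difference to follow the true one in direction and roughly in size, as suppression of calcium events relative to exploration, without being an exact measure of spiking. I'd trust 1.0% most if 1.5% approaches silence. I'd also allow about 15 minutes after changing concentration, keep silenced cells in the analysis, and report absolute rates alongside the ratios.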